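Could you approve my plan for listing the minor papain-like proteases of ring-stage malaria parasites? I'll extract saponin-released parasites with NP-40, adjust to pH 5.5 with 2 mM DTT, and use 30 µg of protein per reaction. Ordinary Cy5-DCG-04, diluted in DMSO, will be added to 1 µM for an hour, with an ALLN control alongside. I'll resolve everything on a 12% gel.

One step needs changing. You are taking a probe designed to cross membranes and using it after the membranes have been dissolved. Molecules of that kind often rely on the cell to unmask them on arrival. An extract may do this badly, so the molecule that meets your proteins can be less discriminating than the one that works inside cells.

Ordinary Cy5-DCG-04 is an ethyl ester, and dilution in DMSO leaves it one. With targets as sparse as yours, most of its bands can be unrelated to protease activity. The likely reason is that a free carboxylate helps align the probe in the active site, though this is untested. ALLN will tell you which bands are background, but it won't clear them away, so a faint protease lying beneath one could be missing from your list.

Convert the ester to the acid just before labelling, by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour at room temperature. Don't go longer, as base can harm both epoxide and dye. Dilute it a hundredfold into the extract, where 50 mM acetate will easily absorb the remaining 0.1 mM NaOH. On the first gel, include untreated probe at the same protein load to confirm that background falls, give each form its ALLN control, and list only the competed bands.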